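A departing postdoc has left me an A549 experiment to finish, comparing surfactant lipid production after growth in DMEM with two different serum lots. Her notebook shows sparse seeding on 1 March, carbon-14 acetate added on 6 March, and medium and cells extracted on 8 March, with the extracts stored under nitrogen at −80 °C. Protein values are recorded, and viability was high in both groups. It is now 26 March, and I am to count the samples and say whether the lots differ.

Seeding was 25 days ago, which makes me pause. A549 cells left that long in the same dish make hardly any phosphatidylglycerol, secrete weakly and include many dying cells, even while they appear to have matured. If these were living cultures, I would start again with fresh plates.

But she extracted them on 8 March, which was day 7. The remaining eighteen days passed in a freezer, where there were no cells to crowd or deteriorate. These samples represent healthy week-old cultures, at about the age I would have chosen for secretion anyway.

I'll finish the analysis as she intended. For each dish, I will count the medium extract, subtract background and express the result per millilitre of original medium. Multiplying by the medium volume and dividing by her protein value gives secretion. Then I'll run the cellular extracts on thin-layer plates and record both the counts in each phospholipid and its share of the total. I can compare the two lots directly across her replicates.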